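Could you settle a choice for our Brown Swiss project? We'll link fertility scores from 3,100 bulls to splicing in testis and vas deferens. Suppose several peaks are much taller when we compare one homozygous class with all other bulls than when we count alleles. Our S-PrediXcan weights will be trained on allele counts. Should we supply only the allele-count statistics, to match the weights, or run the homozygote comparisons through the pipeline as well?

Run both. In Brown Swiss fertility data, recessive statistics produce candidate genes at loci the additive scan misses, so insisting on matched coding would leave those genes unexamined. The weights probably stay useful because one haplotype changes splicing copy by copy but harms fertility mainly in homozygotes.

Start by testing each homozygous class against the rest, provided its frequency and the minor allele frequency exceed 0.5%. Retain the more significant test per variant, reversing the effect when it concerns reference homozygotes.

Use the same tissue models for the two inputs. Also run coloc.abf on each within 5 Mb either side of any peak reaching P < 5×10⁻⁸ in either scan, requiring PP.H4 > 0.8 and PP.H3 < 0.5.

The gene P values may be miscalibrated, so if the recessive run adds genes, put simulated null traits with the same family structure through the scans, the per-variant choice and S-PrediXcan. Switch to empirical thresholds if you see inflation. Then take the extra genes that colocalize and pass forward as candidates for functional testing.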